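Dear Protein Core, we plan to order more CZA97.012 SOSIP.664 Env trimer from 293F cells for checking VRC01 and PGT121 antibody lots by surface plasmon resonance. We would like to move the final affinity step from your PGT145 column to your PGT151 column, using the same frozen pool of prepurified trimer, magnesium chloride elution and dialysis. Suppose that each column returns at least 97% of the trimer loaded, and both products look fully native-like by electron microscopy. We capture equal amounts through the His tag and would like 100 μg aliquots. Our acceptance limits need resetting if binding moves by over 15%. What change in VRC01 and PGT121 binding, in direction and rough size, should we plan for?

The serious argument for a shift is that PGT145 and PGT151 select on different features, the trimer apex and the gp120–gp41 interface respectively. Env is heterogeneous in glycosylation and conformation, so the two columns could enrich antigenically different subsets. Native-like electron micrographs would not rule that out, since they cannot distinguish the glycan differences that influence PGT121 recognition or VRC01 access.

Enrichment, however, requires leaving material behind. Both columns receive the same pool and return at least 97% of it, so each discards at most three molecules in a hundred. Even if one lost only binders and the other only nonbinders, the binding-competent fractions would differ by about three percentage points. For antibodies that recognise most of the trimer, that means roughly 3% in response. Reaching 15% would require binding to be confined to about a fifth of the pool, together with almost perfectly selective loss, which is implausible for these antibodies.

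The recovery argument does not cover changes inflicted on the molecules themselves. Both products, though, undergo the same magnesium chloride elution and dialysis, and the conformation favoured by a bound antibody should relax after release. There is no stated reason to expect a lasting imprint or substantial antibody leaching, and neither column antibody targets the VRC01 or PGT121 site directly. Capturing equal amounts through the His tag removes concentration differences without adding selection by an Env epitope. Dispensing 100 μg aliquots has no bearing on the comparison.

Plan for no meaningful change in either VRC01 or PGT121 binding, with any column effect around 3% or less in either direction, beneath ordinary assay scatter. Move to the PGT151 column, order the 100 μg aliquots and keep your current acceptance limits. Given the stated recoveries, a column-driven shift beyond 15% is very unlikely.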